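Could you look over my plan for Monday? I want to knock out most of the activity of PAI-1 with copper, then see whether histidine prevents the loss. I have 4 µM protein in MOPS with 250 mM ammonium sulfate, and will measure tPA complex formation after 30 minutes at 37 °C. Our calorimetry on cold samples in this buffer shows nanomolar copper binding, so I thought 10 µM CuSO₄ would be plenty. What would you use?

Change the challenge buffer first, because that much ammonium sulfate suppresses copper inactivation. Expect half the activity to go at roughly 150 µM copper in 100 mM salt, but only above 1000 µM in your buffer. The nanomolar binding reflects a separate, apparently protective site and cannot set the dose. Hold the protein cold in high salt, then exchange into 100 mM ammonium sulfate just before use. As these estimates are rough, titrate 5–1000 µM copper in both buffers against incubated copper-free controls. Test histidine at a low-salt dose that removes most activity.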